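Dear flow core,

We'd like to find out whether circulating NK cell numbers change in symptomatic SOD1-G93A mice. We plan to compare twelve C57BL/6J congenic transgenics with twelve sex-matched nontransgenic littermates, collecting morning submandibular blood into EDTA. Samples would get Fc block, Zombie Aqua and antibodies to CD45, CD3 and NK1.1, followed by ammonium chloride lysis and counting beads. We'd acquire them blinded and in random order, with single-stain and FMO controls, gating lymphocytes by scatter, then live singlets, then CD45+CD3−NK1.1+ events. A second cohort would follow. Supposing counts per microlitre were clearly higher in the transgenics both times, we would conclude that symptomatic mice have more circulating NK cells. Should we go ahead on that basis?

Whether this panel identifies NK cells depends first on the mouse background. Some strains lack the NK1.1 epitope, and mixed backgrounds can complicate comparisons, but C57BL/6J congenics and their littermates should express it alike. Excluding CD3-positive events removes NKT cells. The remaining gate can include ILC1s, although these are too scarce in blood to be a likely source of a clear increase.

An apparent rise could also arise if other leukocytes declined, but that is a weakness of percentages, and counting beads give an absolute concentration. EDTA limits clotting, lymphocytes tolerate ordinary ammonium chloride lysis well, and there is little reason for handling losses to differ by genotype. Plasma protein can consume some Zombie Aqua and weaken dead-cell staining, yet fresh blood contains few dead lymphocytes, so this is unlikely to create a substantial difference. Fc block, the scatter gate and FMO controls limit the risk of counting myeloid cells as NK cells.

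The condition of the animals also matters. Severely affected mice can become dehydrated, concentrating their blood, but this should be modest short of end stage and would tend to raise all populations, including the T cells already counted in the same tube. Handling stress can mobilise NK cells, although both groups undergo the same brief morning bleed. Any sustained physiological effect of illness on NK trafficking would be an explanation for the finding and would not invalidate it.

The proposed conclusion is suitably narrow. It describes circulating cells in symptomatic transgenics, without claiming greater production, spinal cord infiltration or a causal role in motor neuron loss.

None of these risks seems likely to produce a clear, repeated increase artificially. Go ahead as planned. Higher counts in both cohorts would support, with good confidence, the conclusion that symptomatic mice have more circulating NK cells per microlitre of blood.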